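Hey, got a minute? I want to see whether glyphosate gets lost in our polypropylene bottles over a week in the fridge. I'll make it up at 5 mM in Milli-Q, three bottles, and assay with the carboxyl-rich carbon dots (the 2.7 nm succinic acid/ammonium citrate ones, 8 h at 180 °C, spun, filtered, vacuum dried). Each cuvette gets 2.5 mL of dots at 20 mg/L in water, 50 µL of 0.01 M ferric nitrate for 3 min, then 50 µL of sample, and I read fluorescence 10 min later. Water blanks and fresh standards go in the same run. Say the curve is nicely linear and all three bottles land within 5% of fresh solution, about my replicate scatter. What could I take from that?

Ferric iron quenches the dots by binding their surface carboxyl groups, and glyphosate restores fluorescence by chelating that iron. Your cuvettes will contain about 190 µM iron and 96 µM glyphosate, so within your linear range, any loss from the bottles should show up as less fluorescence recovery.

Those carboxyl groups also help keep the dots dispersed, so salt could affect the signal by screening their charge. But your samples are in Milli-Q and get diluted 52-fold. The ionic strength is only around a millimolar, mostly from the ferric nitrate, which the blanks and standards receive too. There's no meaningful salt difference between stored and fresh solutions that could hide a loss.

So you could conclude that there's no detectable loss of 5 mM glyphosate after a week in those polypropylene bottles in the fridge, to a precision of about 5%, or 0.25 mM. With all three bottles agreeing with fresh solution, I'd be happy to make that stock weekly and store it that way.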